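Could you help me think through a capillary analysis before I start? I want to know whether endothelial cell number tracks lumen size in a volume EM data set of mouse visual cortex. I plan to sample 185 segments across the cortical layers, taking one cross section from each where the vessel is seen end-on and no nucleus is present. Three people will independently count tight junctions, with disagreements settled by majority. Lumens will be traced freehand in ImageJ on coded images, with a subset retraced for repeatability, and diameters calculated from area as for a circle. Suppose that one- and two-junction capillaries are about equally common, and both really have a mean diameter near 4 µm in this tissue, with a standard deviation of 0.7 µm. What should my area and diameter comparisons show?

The first thing to consider is whether junction count represents cell number. One endothelial cell wrapped around a lumen meets itself at one junction, while two cells meet at two. An interlocking process can cross the section and add junctions without adding a cell, so it is worth following ambiguous profiles through neighbouring slices. Such misclassification could blur a real difference, but it would only create one if the errors depended on lumen size, and there is little reason to expect much of that here.

Oblique sectioning inflates area, but your end-on criterion keeps this small. A 20° tilt adds about 6% to area and 3% to calculated diameter. Even if every vessel in one group were tilted that much and none in the other, the bias would be only about 0.13 µm. Any realistic imbalance will be far smaller.

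Because area depends on diameter squared, groups with equal mean diameters can have different mean areas if their spreads differ. Mean area is π/4 multiplied by the sum of the squared mean diameter and its variance. Your groups share both the mean and the standard deviation, so their expected areas are equal too.

You should therefore see heavily overlapping distributions and, most likely, no significant difference in either comparison. Both groups should average about 4 µm in diameter and 13 µm² in area, with the areas mildly skewed to the right and a standard deviation near 4.4 µm². With about 92 vessels per group, the 95% confidence interval on the difference will extend roughly 0.2 µm, or 1.3 µm², either side of an estimate near zero. Since diameter is calculated from area, present them as two expressions of one result: capillaries with two junctions are not appreciably wider than those with one.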